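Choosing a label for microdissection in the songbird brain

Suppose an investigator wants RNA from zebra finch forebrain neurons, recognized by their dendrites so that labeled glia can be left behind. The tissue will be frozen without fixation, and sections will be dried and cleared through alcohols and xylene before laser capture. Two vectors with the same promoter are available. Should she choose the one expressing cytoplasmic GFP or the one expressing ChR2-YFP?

ChR2-YFP is the better starting point. In fresh-frozen mouse brain, air-drying followed by ethanol and xylene leaves soluble GFP undetectable, whereas ChR2-YFP and eNpHR3.0-YFP continue to outline dentate granule cell bodies and dendrites. Their signal survives because the fluorophore is fused to a transmembrane protein. Membrane targeting alone is no guarantee, since lipid-anchored farnesylated GFP also disappears.

Careful handling offers an alternative when cell bodies suffice. Embedding tissue fresh and keeping sections frozen until rapid dehydration can preserve somatic tdTomato and, more diffusely, EGFP in mouse brain. An investigator selecting by dendrites should not count on it.

Because these findings come from mice, retention in finch needs a pilot. Label sparsely, cut 10–12 µm sections onto glass, and air-dry them for five minutes. Give them 30 seconds each in 75%, 95% and 100% ethanol, then one minute in xylene, and inspect immediately. A paraformaldehyde-perfused specimen confirms expression but cannot predict visibility at capture. As ChR2 is a working channel that could affect transcripts, use the same construct in every group. Order ChR2-YFP, and begin collecting once the pilot shows dendrites.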